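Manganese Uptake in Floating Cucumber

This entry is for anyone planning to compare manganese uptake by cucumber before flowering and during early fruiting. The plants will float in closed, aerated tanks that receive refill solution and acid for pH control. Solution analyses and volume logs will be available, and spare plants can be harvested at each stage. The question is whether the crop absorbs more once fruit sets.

Solution data come from tallying what enters a tank and what is still dissolved later. The difference, called depletion, includes anything that left the liquid, whether or not it entered a plant. In aerated floating cucumber, roughly a seventh of depleted manganese is not found in the plants during vegetative growth, and just over half during early fruiting. The reason is not established, but the effect is to exaggerate any rise at fruiting.

1. Follow potassium along with manganese, because a second element helps expose handling errors.
2. Analyze starting, refill and final solutions for each stage and record volumes, since actual contents can differ from the recipe. Depletion equals the starting amount plus all additions, including the acid, minus the remainder.
3. Harvest a few whole plants at each stage's beginning and end. Separate young leaves, mature leaves, stems, roots and any flowers or fruit, because concentrations differ among parts.
4. Dry at 80 °C to constant mass, so water does not inflate the weights. Weigh and analyze each part, including a reference material of known content to verify the assay.
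5. Multiply dry mass by concentration and sum over all parts. Subtract the content at the stage's beginning, which is negligible only for small seedlings, and scale to the tank. This is uptake, and the comparison rests on it.
6. Compare uptake with depletion. Agreement within about 10% makes depletion a fair estimate for those conditions. If both elements disagree, recheck volumes and drying, which affect both.
7. If manganese alone falls short, use the tissue value and list the rest as unaccounted for. To search for it, first try analyzing an acidified solution sample and an acid rinse of the tank.
8. Repeat for every new stage, crop or system, because the gap varies. Wherever tissue data are lacking, label depletion an upper bound and apply no correction factor.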